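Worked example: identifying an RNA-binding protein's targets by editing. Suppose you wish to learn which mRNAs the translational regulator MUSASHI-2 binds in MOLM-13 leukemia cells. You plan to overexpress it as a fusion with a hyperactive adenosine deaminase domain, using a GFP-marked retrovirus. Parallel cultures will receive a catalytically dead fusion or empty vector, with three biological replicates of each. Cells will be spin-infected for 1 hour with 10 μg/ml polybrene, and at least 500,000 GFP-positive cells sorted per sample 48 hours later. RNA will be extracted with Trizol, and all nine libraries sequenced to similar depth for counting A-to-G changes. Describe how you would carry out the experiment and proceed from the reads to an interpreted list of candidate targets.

The candidate targets will be mRNAs reproducibly edited more with the active fusion than with either control.

Infect the three groups side by side, sort with matched GFP gates, extract and DNase-treat the RNA, and sequence stranded poly(A) libraries. Align the reads, remove duplicates and call A-to-G changes in the transcript's orientation, excluding known SNPs and cell-line variants. At sites with adequate coverage in all groups, say 20 reads, compare edited and unedited counts with a beta-binomial test. Keep sites with a false discovery rate below 5% and an increase of at least ten percentage points. Rank genes by site number and editing fraction, expecting enrichment in 3′ UTRs near Musashi motifs.

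This works because the deaminase marks RNAs that MUSASHI-2 holds. Could overexpression distort the list by changing mRNA levels? Editing is a fraction of each transcript's own reads, so abundance mainly affects coverage. Moreover, a chiefly translational regulator should shift levels only modestly in 48 hours, and the dead fusion shares that overexpression. The list can be read as candidate MUSASHI-2-bound mRNAs.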